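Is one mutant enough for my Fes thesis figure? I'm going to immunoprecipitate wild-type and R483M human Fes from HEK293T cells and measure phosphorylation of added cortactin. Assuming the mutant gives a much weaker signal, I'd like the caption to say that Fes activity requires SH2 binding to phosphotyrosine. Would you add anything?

Compare the purified enzymes without any SH2 ligand before writing that caption. Take initial rates on a short unprimed peptide, keeping enzyme amount and activation-loop phosphorylation equal. Also map ligand-free HSQC differences between the two SH2 domains onto the kinase-contacting surface. Besides abolishing binding, R483M shifts the isolated domain's G463 and E469 signals on that activating surface, so weak cortactin phosphorylation might reflect either lost binding or a poorer contact. If the mutant is slow even without ligand, hold the caption and try another pocket substitution.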